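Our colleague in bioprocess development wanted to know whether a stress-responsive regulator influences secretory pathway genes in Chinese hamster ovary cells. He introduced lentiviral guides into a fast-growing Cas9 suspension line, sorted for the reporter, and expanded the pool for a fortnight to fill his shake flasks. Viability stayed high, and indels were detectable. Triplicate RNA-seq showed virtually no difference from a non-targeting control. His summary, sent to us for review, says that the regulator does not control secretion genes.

The fortnight of expansion prevents that conclusion. His samples describe the pool after prolonged growth, which is useful if the adapted state is the question. To discover what the regulator controls, he must look sooner. Widespread changes can emerge three to five days after transduction and be lost by about the seventh, including for genes that seem unnecessary for growth.

Reporter sorting leaves functional cells in the flask, and they may displace the knockouts while viability remains excellent. Alternatively, the knockouts may adjust. The measured fold change is near 1 − f + fr, where f is the null share and r the change within it. Even a transcript that switches off entirely falls just 10% when a tenth of cells are null.

We recommend these revisions, of which earlier sampling matters most.

1. Start new cultures and withdraw edited and control cells together on days 2, 3, 4, 5 and 7. Support for this schedule is limited and results elsewhere vary, so he must establish whether hamster cells follow it.
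2. Assay frameshifts or protein in every withdrawal, and normalise reporter frequency to a transduced culture with no Cas9. If the response recedes along with frameshifts, suspect selection. If the protein remains depleted, suspect compensation.
3. Adopt the earliest reproducible day that precedes dropout. Lacking a time course, choose day 4, or day 2 should the gene prove essential.
4. Skip the expansion by making low-input libraries from a few hundred sorted cells. Use eight replicates and three separate guides, and add a safe-locus cutting control to the non-targeting one. Set FDR below 0.1 and absolute log2 fold change above 0.2.
5. Require correlated changes among guides, consecutive harvests and a separate experiment, remembering that some may be indirect.

Until then, his summary should call the two-week result inconclusive and state that the first week went unobserved.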